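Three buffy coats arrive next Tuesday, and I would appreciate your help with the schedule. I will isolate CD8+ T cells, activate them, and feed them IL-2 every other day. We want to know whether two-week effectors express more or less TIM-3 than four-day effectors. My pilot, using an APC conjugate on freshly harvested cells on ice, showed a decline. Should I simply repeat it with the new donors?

Add a total-protein measurement on both days. Your pilot saw only the cell surface, where TIM-3 can dwindle even while an internal store pushes the overall amount up.

1. Prepare duplicate wells, saturate both with anti-TIM-3, and wash.
2. Fix, permeabilize and block both.
3. Add the APC antibody again to the total well, and add buffer to the surface well.
4. Wash, acquire, subtract matched backgrounds, and calculate each donor's late/early ratio for each readout.

Answer your question from the total ratio. This paired stain still needs validating, so save lysates for a confirming blot.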